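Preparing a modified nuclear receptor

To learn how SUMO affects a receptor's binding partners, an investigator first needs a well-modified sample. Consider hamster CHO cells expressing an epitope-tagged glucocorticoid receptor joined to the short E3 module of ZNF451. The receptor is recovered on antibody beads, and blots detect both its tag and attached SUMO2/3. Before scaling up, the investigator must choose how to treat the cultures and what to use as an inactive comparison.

The best starting point is to grow the cultures for one to two days after transfection and harvest them without proteasome inhibitors. This can seem surprising, since SUMO chains can mark proteins for destruction. However, an inhibitor such as MG132 acts throughout the cell. SUMO2/3 accumulates on many proteins and less remains free, which probably explains why modification of a fusion can decline even as its abundance holds steady.

Conjugates are instead protected at lysis, with cold buffer containing 20 mM N-ethylmaleimide. Their level in the recovered material is expressed as R = SUMO2/3 signal ÷ tag signal.

The inactive comparison requires mutations in both of the module's SUMO-interacting motifs. A single mutant can look nearly dead in a test tube yet modify its target in living cells.

The advice on inhibitors rests on limited evidence, and not all laboratories see the same response. Before committing a large culture, measure R and total receptor in small cultures given vehicle or MG132. A receptor that truly undergoes SUMO-dependent degradation may accumulate, but that benefit must be demonstrated.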